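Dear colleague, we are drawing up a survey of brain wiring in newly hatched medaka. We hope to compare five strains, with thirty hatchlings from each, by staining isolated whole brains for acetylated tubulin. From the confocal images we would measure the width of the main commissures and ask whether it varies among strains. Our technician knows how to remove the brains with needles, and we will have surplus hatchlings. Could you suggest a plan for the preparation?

Start by putting about ten surplus hatchlings through trichloroacetic acid (TCA) fixation and collagenase digestion, with a few needle-dissected siblings for comparison. In zebrafish larvae, this treatment can make the body fall apart on swirling and leave the brain whole, and four-day brains stain well for acetylated tubulin. The yield is unestablished even there, but medaka are similar enough to justify a try before your technician faces 150 slow dissections.

Make up PBST as phosphate-buffered saline (PBS) with 1% Triton X-100. Anesthetize the hatchlings and leave them overnight at 4°C in PBST containing 2% TCA. Fix the comparison siblings as you normally would.

Next morning, give the TCA group several PBST washes and rock them in collagenase at 1 mg/mL in PBS. Allow 10–20 minutes, ending with several more PBST washes when the first bodies loosen or when 20 minutes are up. Tip them into a dish of PBST and swirl gently. Look for brains with a trailing spinal cord as well as bare ones, and write down how many are intact.

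Block both sets for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin. Use the zebrafish conditions as your starting point, with anti-acetylated tubulin at 1:1,000 overnight at 4°C, followed by washes and secondary antibody at 1:500 overnight at 4°C. Mount in PBS in a well cut from stacked electrical tape, choosing a depth that lets the coverslip roll each brain into position.

Compare the outline of the brains and the continuity and brightness of the commissures. Fragmented brains call for a shorter digestion, while trapped ones call for a longer one. If the commissures are measurable only after needle dissection, use needles for the survey. If swirling supplies enough whole brains with clear commissures, adopt it for all five strains.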